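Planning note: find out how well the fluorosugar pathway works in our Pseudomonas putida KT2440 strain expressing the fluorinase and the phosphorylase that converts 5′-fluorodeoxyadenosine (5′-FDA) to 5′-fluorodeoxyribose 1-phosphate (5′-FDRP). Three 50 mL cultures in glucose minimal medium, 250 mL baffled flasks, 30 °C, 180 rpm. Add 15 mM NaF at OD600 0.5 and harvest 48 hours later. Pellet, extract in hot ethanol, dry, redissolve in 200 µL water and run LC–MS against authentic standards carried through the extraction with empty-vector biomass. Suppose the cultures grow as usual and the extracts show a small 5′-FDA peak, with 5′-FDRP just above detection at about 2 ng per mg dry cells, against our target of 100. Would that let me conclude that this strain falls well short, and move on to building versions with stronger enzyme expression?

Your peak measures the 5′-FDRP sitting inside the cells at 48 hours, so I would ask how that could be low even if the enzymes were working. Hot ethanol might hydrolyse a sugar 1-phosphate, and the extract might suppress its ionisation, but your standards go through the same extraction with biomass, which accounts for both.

Those standards cannot account for anything that left the cells before harvest, because you discard the medium. Neutral 5′-FDA might escape, as might fluorodeoxyribose formed by loss of the phosphate. The charge on 5′-FDRP hinders its diffusion across an intact membrane, but would not prevent export or release from damaged cells. Normal growth excludes neither, since optical density can rise while part of the population leaks.

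Reasoning therefore shows that the pellet may be incomplete, without showing how much is missing. The rest comes from limited experimental evidence on this particular host and product: in fluoride-fed P. putida, most 5′-FDRP turns up in the medium and very little in the cells. Fluoride also damages membranes despite normal growth, although whether the product leaves by leakage or export is unsettled.

You cannot yet conclude that the strain falls short, so hold the constructs. Keep the spent medium at harvest and quantify 5′-FDRP against standards made in empty-vector spent medium. At roughly 1 mg of dry cells per mL, your whole target would be only about 0.4 µM, so calibrate well below that. Add the amounts in medium and pellet, divide by the measured dry mass, and consider stronger expression only if that total remains far below 100 ng per mg.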